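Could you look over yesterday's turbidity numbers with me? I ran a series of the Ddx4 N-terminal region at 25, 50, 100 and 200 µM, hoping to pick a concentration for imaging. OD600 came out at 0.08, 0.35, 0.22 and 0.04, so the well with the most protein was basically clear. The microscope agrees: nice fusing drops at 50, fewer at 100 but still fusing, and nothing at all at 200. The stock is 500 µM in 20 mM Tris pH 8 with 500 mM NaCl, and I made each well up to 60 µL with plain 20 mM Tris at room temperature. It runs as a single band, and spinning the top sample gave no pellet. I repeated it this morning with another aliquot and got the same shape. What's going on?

Your salt is rising along with your protein. The stock is the only source of NaCl, so the wells contain 25, 50, 100 and 200 mM. Ddx4 condensation relies heavily on electrostatics, so by the top well the salt has very likely outweighed the extra protein.

Repeat at a fixed 100 mM NaCl, adding 48 µL of plain Tris last to each of these:

- For 25 µM, use 3 µL of stock and 9 µL of storage buffer.
- For 50 µM, use 6 µL of each.
- For 75 µM, use 9 µL of stock and 3 µL of storage buffer.
- For 100 µM, use 12 µL of stock alone.

Turbidity should now rise with protein, though the lowest wells may be clear. Reaching 200 µM at this salt needs a 1 mM stock, or your present one exchanged into 250 mM NaCl.

For a quick confirmation, add 2 µL of 5 M NaCl to a cloudy 50 µM well made the original way. That brings it to about 200 mM salt, and it should clear.

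If you just need an imaging condition, 50 µM protein with 50 mM NaCl already works. Keep the temperature and time after mixing consistent, since warming dissolves the drops and settling changes the OD.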